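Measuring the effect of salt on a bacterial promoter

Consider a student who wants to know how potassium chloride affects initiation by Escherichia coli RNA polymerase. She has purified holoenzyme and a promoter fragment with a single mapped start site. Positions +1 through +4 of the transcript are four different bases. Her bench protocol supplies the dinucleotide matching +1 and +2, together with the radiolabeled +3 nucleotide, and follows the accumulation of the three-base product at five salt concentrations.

The protocol is suitable as written. Primer length needs special thought when a transcript opens with a repeated base, because a short RNA can then pair in more than one register. At the human mitochondrial light-strand promoter, which starts with three identical bases, the dinucleotide slips or forms a dead end. The remedy there is the 5′-phosphorylated +1 to +3 trimer, since the trimer shifted one position downstream primes poorly.

This student's start site contains no repeat. Moving her dinucleotide one position along the template destroys its pairing, so she has no reason to replace it.

She should form open complexes at each salt concentration, add the dinucleotide and labeled nucleotide, and quench samples at several times. A reaction without dinucleotide provides the background. After separation on a high-percentage denaturing gel, product concentration equals the total concentration of the +3 nucleotide multiplied by the fraction of lane counts in the trimer. The slope over the linear period gives the rate of abortive synthesis, which she can plot against salt concentration.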